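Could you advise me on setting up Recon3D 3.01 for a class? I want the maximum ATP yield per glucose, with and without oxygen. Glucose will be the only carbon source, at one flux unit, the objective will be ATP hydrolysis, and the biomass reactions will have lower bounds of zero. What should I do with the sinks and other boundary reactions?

Cutting a model off from its artificial supplies can strand any compound that it has no means of making. That does happen in this version. Without the triglyceride sink, the placeholder acyl groups called Rtotal are unavailable, which blocks phospholipids and hence growth.

For that to affect your answer, though, the solution would have to require new phospholipid. You demand no biomass, and neither glycolysis nor respiration consumes those acyl groups, so both yields are unaffected.

Go ahead in the ordinary way. Close the sinks and all demands except your ATP objective, allow glucose, water and inorganic ions in, and leave secretion alone. Maximise once with oxygen uptake open and once with it shut.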